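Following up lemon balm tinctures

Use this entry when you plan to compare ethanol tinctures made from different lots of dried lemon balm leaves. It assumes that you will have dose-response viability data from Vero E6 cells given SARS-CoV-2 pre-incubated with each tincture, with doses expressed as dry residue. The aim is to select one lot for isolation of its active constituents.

1. Run pure pheophorbide A beside the tinctures, under matching light. Traces of this common chlorophyll product can explain a tincture's whole effect, but labs' findings conflict, so we need our own curve.
2. If it is inactive at tincture levels, select on protection. Otherwise, measure it by HPLC at 650 nm, because the strongest lot may merely contain the most.
3. Read its curve at residue dose × pigment mass fraction. Dilute if this predicts nearly full protection, which would mask other constituents.
4. Select a highly protective lot that exceeds its prediction in independent runs.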